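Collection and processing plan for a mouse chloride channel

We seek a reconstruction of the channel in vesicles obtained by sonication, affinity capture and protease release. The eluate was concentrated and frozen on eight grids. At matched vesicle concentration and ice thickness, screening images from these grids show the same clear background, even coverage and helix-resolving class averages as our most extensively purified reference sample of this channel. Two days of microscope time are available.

We will collect from the existing grids. Affinity eluates need a sizing column, with the void peak taken for freezing, when they image poorly, probably because smaller material raises the background. Washing alone would not exclude that possibility, but our own micrographs do, since this batch already matches the best-purified reference in contrast, coverage and class detail. Remaking it would use material with no evident problem to correct. We will select squares with suitable ice, record movies for both days, and continue with routine motion correction, picking, classification and refinement.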